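Can tidying a sample remove the thing being sought? When FALCON-Phase separates a genome's parental copies, it cuts off sequence ends that fail to align. Genes in those ends vanish, and the copies look too alike.

Clearing serum of protein with acetonitrile probably carries off protein-bound metabolites as well, since signals are stronger if acid is added beforehand. In each procedure, the rule for rejecting material also catches something wanted.

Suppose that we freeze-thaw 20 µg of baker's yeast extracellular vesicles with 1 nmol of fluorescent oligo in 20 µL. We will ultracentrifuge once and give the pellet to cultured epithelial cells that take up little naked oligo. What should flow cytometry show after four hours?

This plan also rejects a fraction unexamined, which lowers the reading if target is in it. The spin is the rejection rule, and unrecovered cargo matches the clipped ends or bound metabolites. The cells may be dim even if yeast vesicles deliver well.

Mammalian preparations of about 15 µg can lose almost all their oligo signal in one ultracentrifugation, probably through poor vesicle recovery. To learn whether yeast vesicles do, compare fluorescence on latex capture beads before and after spinning. Meanwhile, add the unseparated mixture to cells in a final 250 µL, wash them at four hours, and subtract the fluorescence of cells given 4 µM oligo alone.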